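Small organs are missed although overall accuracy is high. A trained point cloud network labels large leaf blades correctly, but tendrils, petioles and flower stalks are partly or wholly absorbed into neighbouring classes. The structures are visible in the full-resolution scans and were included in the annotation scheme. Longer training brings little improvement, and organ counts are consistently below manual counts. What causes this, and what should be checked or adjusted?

The likeliest causes are downsampling, which removes thin organs before the network sees them, and class imbalance, which makes ignoring them cheap. Blades supply most of the points, so overall accuracy stays high, and longer training fixes neither problem.

Check the sampling first. Pass the manual labels through the preprocessing, transfer them back to the full cloud, and run the organ counter. If organs disappear even with perfect labels, the pipeline is at fault. Use a spacing of no more than about half the thinnest organ's diameter, with overlapping crops to fit memory. Also check smoothing and minimum cluster sizes, which can erase correctly labelled organs.

If the organs survive but are missed even in training plants, address the imbalance. Combine Dice loss with cross-entropy weighted by the inverse square root of class frequency, and centre about half the training crops on small organs. Select checkpoints by per-class intersection over union, watching precision because excessive weighting turns leaf edges into false stalks.

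Errors that persist mainly beside blades or stems suggest oversized neighbourhoods or inconsistent annotation. Try halving the first layer's radius, and have two people label the same few junctions. If they disagree, define where each organ starts and correct the labels. Good results on training plants but poor ones elsewhere call instead for more varied examples and stronger augmentation. For a few dozen clouds with colour and normals, include unclipped jitter of just the training coordinates, trying standard deviations from zero to 12% of plant height. Even shape-destroying noise can help, probably by discouraging memorised positions, but check each class on validation plants, as the finest organs may not benefit.

Should these changes fall short, separate blades from everything else, then skeletonise the remainder at full resolution and identify each branch by what it connects to. A petiole ends in a blade, a flower stalk in a flower, and a tendril ends freely or on a support.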